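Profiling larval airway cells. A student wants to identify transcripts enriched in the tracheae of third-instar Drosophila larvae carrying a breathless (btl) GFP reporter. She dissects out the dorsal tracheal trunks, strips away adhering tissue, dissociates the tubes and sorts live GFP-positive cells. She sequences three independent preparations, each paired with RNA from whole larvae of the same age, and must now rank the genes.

A sorter collects any sufficiently bright cell, so a label's specificity matters across everything that was dissociated. With whole embryos, btl is a poor choice because it also marks midline, amnioserosa, lateral ectoderm and endoderm. Here, however, the starting material was cleaned tracheal trunks, and reporter activity elsewhere in the animal cannot contribute cells.

The ordinary analysis is therefore appropriate. Normalise the libraries, estimate each gene's sorted-to-whole-larva log2 ratio across replicates, and control the false discovery rate. Rank the significant genes by that ratio and report those with positive values as enriched in dorsal trunk cells.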